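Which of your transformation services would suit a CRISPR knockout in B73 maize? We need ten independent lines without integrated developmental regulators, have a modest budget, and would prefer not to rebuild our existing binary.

I'd choose Agrobacterium co-infection with a separate, nonintegrating Wus2 helper, sometimes called altruistic transformation. Your binary stays as it is, and the helper supplies the regeneration boost that B73 needs. I can't confirm current services or prices here, so request that method specifically and ask for evidence of success in B73 itself.

The helper is typically mixed at one part to nine parts of your strain. Ask for one with a strong promoter on Wus2, such as enhancer-boosted PLTP, because the protein must stimulate neighboring cells that received only your construct. An ordinary Wus2/Bbm excision vector with Axig1:Wus2 is probably too weak for this. Check that your selectable marker suits the facility and that your guides match B73.

Start with a pilot of 150 to 200 embryos, then scale from its yield of independent, helper-free events. Aim for 15 to 20 of these to leave ten edited, fertile lines. Helpers sometimes integrate, so include PCR screening for them and sequencing of the target. Allow roughly nine to twelve months to T1 seed.

If the background is negotiable, conventional B104 transformation is usually the cheaper, safer option. It is closely related to B73 and needs no regulators. If B73 is essential and the pilot fails, co-transform with Wus2/Bbm and segregate it out, which costs a generation.

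Before paying, agree on whether a delivered line means a transgenic event or a confirmed knockout. If you only need a reliable phenotype, three independent alleles often suffice and would cost much less.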